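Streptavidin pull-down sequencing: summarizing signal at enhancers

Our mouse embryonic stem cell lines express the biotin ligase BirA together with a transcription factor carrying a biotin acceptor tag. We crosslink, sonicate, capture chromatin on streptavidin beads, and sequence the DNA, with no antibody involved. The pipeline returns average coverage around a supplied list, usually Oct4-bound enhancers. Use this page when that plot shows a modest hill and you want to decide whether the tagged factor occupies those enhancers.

1. Sequence input from the same lysate to similar depth, and process it identically. Accessible enhancers can supply two- to threefold extra DNA before capture, so the hill may predate the beads. Mappability correction won't remove this, and sparse blank-bead libraries can miss it.
2. Choose position-matched unbound controls, and plot pull-down and input at both site sets. Flat controls alone prove little, because their chromatin differs.
3. For each bin, calculate R = (enhancer pull-down/enhancer input)/(control pull-down/control input) from summed reads. This cancels library size and shared recovery bias. Values near one mean no detectable enrichment beyond input.
4. Apply Fisher's exact test to the four counts. Because pooled reads can overstate significance, repeatedly shuffle site labels, keeping each site's two counts together. Use a stricter cutoff if well over 1% of shuffled bins give P < 0.01.
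5. Where R exceeds one, examine input alone, since a local dip also raises the ratio.
6. Before claiming occupancy, show that enrichment disappears with identical capture from untagged BirA cells, or verify it by another assay. Active promoters and highly transcribed regions can be captured without the tagged factor.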